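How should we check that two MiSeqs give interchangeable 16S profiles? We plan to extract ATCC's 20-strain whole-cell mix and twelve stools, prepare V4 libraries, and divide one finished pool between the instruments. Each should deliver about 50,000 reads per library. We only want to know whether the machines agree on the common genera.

Best answer: Depth is the usual concern, but 50,000 reads is ample for common genera.

Your only reference is a single product, and a reference that misses its own label can make a sound method look faulty. This mix can give over 30% Bacillus against a nominal 6%, for unknown reasons, which would mislead someone ranking extraction kits by closeness to the label.

For that to hurt, though, the label has to enter the score. You are comparing two readings of the same pool, so any Bacillus excess is already in the tube and reaches both machines alike.

Do an ordinary paired comparison. Process both runs identically, summarise by genus, and compute abundance ratios and Bray-Curtis dissimilarity between instruments for each library. Include the mock just as you do the stools.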